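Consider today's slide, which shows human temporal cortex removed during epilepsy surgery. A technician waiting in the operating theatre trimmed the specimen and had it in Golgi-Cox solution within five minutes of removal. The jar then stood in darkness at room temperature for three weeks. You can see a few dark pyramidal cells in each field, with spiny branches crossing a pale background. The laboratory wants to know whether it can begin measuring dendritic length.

Pictures like this arise because metal deposits fill a small minority of neurons, leaving their neighbours invisible. Sparseness can also signal decay when unfixed brain has been frozen, thawed and stained warm, and that material belongs in ice water for about a month. But notice that our specimen went from patient to solution in minutes. It had no post-mortem delay and no thaw, and cooling has no established advantage for fresh tissue. Keep the room-temperature protocol, choose well-filled cells whose branches stay within the section, and start measuring.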